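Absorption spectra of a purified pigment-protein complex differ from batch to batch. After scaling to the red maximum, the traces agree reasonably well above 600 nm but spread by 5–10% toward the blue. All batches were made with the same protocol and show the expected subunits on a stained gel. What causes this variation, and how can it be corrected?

The likeliest cause is light scattering from small, variable amounts of aggregate or membrane fragments. Scattering rises toward the blue and is invisible on a denaturing gel. The next candidate is a real difference in pigment content, usually loosely bound carotenoid or a little co-purifying antenna, which varies with growth conditions and detergent exposure. Mismatched blanks and pigment degradation are less likely.

To tell them apart, record unscaled spectra from 350 to 800 nm against each batch's own buffer, with the red peak at an absorbance of 0.5 to 0.8. Inspect the region beyond the last absorption band, then normalize and subtract one batch from another. A smooth rise toward the blue with a tail at 750 to 800 nm means scattering, whereas a flat offset suggests the blank or cuvette. Bands between 450 and 510 nm indicate carotenoids or chlorophyll b, and a gain near 410 nm suggests pheophytin.

For scattering, spin at about 20,000 g for 10 minutes at 4 °C and remeasure the supernatant, keeping the detergent above its critical micelle concentration if it is a membrane complex. If the slope persists, use size exclusion chromatography or an integrating sphere. For existing data, you can fit a constant plus an inverse power of wavelength to the nonabsorbing region and subtract it before normalizing. Let the exponent vary up to four, and treat the result as approximate because the extrapolation is long.

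For pigment differences, extract each batch in 80% acetone, spin out the protein and compare the spectra. If the extracts agree, the spread was probably optical. If they differ, HPLC will identify the pigment, though it counts loose and integral pigment together. Standardize growth light, harvest stage and the ratio of detergent to chlorophyll, and add a final gradient or column to remove free pigment. In photosystem I, loose carotenoid can survive even two sucrose gradients, so compare spectra before and after another gentle one. Carotenoid differences that vanish while the red band stays unchanged indicate loose pigment. Any remaining spread is your batch variability, so measure it on three independent preparations before interpreting small differences between samples.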